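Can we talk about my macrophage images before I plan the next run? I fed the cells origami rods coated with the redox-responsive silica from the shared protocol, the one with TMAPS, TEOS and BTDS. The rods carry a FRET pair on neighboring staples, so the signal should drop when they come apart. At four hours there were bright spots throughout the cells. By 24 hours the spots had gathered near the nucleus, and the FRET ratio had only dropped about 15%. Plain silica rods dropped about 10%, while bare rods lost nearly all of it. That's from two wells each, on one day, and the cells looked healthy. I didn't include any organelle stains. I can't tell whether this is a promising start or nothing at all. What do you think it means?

I think you have promising evidence that silica protects the rods, but no evidence yet of redox-triggered opening. The bare rods show that your reporter responds in cells. With two wells on one day, though, 15% and 10% are indistinguishable.

My first suspect is the TEOS. Even as the minor ingredient, it can leave a shell that glutathione won't open, probably by building an uncleavable network before much of the bulkier BTDS gets in. Some blends do degrade, so test yours as below.

The rods may also never have met much glutathione. Spots that gather near the nucleus are typical of late endosomes and lysosomes, while millimolar glutathione is in the cytosol. Their acidity also slows both disulfide exchange and silica dissolution. Finally, the shell may be too thick to open within a day, or it may be opening while residual silica holds neighboring staples together, preserving FRET.

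Before using more cells, incubate both coated types at 37 °C with and without fresh 10 mM glutathione, at pH 7.4 and pH 5. Adjust the pH after adding glutathione and keep magnesium present. Read FRET at 0, 4, 24 and 48 hours, then challenge aliquots with DNase I after exchanging into its buffer, since removing the shell needn't unfold the origami. If the BTDS rods become vulnerable only with neutral glutathione, the chemistry works and delivery is the likely obstacle. TEM will show any erosion that FRET misses.

If they stay protected, replace the TEOS entirely. BTDS alone needs more precursor and time, so for 50 nM origami, start with TMAPS at a sixfold molar excess over nucleobases, add undiluted BTDS at 125-fold excess and rotate for four days. Confirm that these rods resist DNase until reduced.

For the next cell run, add LysoTracker or a dextran pulse and chase in a channel clear of your FRET pair, wash after four hours, and image through 48 or 72 hours. Use three wells per condition on three separate days, with donor-only and acceptor-only rods. Image fresh fields each time, because bleaching alone could produce a drop this small.

If the rods open in the tube but sit in lysosomes, electroporating them into cells is a useful test of whether the cytosol opens them. A positive result would justify adding an endosomal escape peptide. If lysosomal release would serve your purpose, an acid-sensitive coating is the more direct route.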